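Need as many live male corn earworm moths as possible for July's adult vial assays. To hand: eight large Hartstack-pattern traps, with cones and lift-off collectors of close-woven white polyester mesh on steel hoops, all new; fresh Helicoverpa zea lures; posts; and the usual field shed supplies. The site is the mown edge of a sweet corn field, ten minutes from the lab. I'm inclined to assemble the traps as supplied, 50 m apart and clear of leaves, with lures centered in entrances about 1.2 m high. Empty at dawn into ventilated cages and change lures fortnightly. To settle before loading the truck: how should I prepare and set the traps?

Eight traps at 50 m intervals occupy 350 m of field edge. At about five minutes per trap, emptying takes forty minutes, so the first moths collected reach the lab within an hour. Dawn sunlight is weak over that interval, and ventilated cages should warm very little.

Each lure holds milligrams of pheromone and releases it over weeks, so fortnightly replacement is reasonable even in July. Neighbouring plumes may overlap when the wind runs along the edge, but sharing males between traps matters little when the catch is pooled. The number flying, which can change tenfold within a few weeks, probably outweighs any gain from adjusting the spacing.

Close-woven fabric slows air and could weaken the plume from a lure hung deep inside the cone. A lure in the open entrance, however, meets a breeze of perhaps 1 m per second, which replaces the air across the mouth in about a second. Males must then climb into the collector, and thin white mesh passes diffuse skylight while offering a good foothold. Fabric may catch a smaller share of visitors than wire would, but nothing here shows that painting or cutting it would help, and paint could block the pores. The mown edge and clearance from leaves keep the approach open at 1.2 m.

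Survival depends on space and time. A good catch of 200 moths at roughly 0.2 g each is only 40 g of insects in a collector holding several litres. They wait at most nine hours, through the coolest and most humid part of the day, so some scale loss is likely but suffocation and serious drying are not. New traps also carry no residue from earlier use with killing strips. Ants could find an occasional collector, but daily emptying would expose that after the loss of only one trap's catch for one night.

Assemble the traps as supplied and set them as proposed, with dawn collection and fortnightly lure changes. The truck can be loaded without further preparation.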